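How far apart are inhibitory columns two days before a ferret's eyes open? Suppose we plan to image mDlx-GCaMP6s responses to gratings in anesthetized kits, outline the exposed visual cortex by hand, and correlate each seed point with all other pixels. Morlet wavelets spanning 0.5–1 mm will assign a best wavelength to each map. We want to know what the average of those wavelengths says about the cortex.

Model a map as C(x) = M(x)[c + p(x)], where M is one inside the outline and zero outside, c is shared correlation, and p is any columnar pattern. Treating c as constant is our simplifying assumption.

The wavelet transform W is linear, so W[C] = cW[M] + W[Mp]. The fit selects the wavelength with the largest response magnitude.

Now set p to zero. The term cW[M] remains, and some wavelength still wins. In practice it is about 0.9 mm, uncomfortably near true spacings of about 0.8 mm. The wavelet is probably fitting the outline, but the algebra does not prove this, and it may instead favor the longest permitted wavelengths.

Either way, fitting cM gives the answer to expect without columns. For each kit, fit both C and cM identically, average across seeds, and calculate d = Λ(real) − Λ(uniform). Test these paired differences against zero, and report both wavelengths with the confidence interval of mean d.

True columns 0.9 mm apart could also give d near zero, so a match leaves spacing undetermined. We therefore call the average a column spacing only when d departs from zero and repeating patches are visible.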